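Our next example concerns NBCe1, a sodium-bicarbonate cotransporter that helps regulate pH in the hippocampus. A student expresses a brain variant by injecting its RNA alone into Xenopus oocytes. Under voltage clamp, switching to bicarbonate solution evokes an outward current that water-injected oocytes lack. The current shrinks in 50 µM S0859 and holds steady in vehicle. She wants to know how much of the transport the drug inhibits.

You would have to be careful if this signal depended on GABA-A receptors, because 50 µM S0859 can abolish their responses within minutes, and that can pass for a transporter effect. But look at the cell. An oocyte given only transporter RNA has no GABA-A response to lose, so the ordinary reading holds. Measure the bicarbonate-evoked current at the same voltage before and during treatment, and subtract the water-injected background from each. Calculate 1 − I_drug/I_baseline, compare it with vehicle, and report it as the fraction of NBCe1 current inhibited.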